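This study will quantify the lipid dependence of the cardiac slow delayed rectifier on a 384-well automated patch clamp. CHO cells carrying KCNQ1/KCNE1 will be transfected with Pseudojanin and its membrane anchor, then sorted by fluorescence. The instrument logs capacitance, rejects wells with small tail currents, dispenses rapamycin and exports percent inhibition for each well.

Percent inhibition misses phosphatase activity before dispensing, which can almost eliminate this current. We will therefore disable the minimum-current filter, which would reject the most affected cells, and include phosphatase-dead Pseudojanin plus anchor on every plate.

From drug-free sweeps at a fixed time after break-in, we will calculate basal inhibition = 1 − (mean active pA/pF ÷ mean dead pA/pF). Any deficit will be reported first, with exported percentages describing residual current only. Because experience differs between laboratories, the operator must check this on a pilot plate.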